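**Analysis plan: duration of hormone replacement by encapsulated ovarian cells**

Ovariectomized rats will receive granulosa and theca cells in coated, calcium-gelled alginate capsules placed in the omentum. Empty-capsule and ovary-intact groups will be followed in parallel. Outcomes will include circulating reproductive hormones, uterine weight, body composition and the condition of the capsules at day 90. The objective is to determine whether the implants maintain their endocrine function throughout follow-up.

**Primary outcome.** We will measure estradiol and progesterone weekly through day 90 and analyze each rat's estradiol trajectory, with particular attention to day 40 onward. Some implants of this type lose estradiol output from approximately day 40–60. Because this is not consistent across laboratories, we will determine whether ours do.

**Interpretation.** Estradiol above empty-capsule values will not count as proof of stability. Neither will steady progesterone, suppressed FSH and LH, tissue benefits or viable cells, since all of these persist during the decline. Retrieved capsules will also be examined for mineral.

**Follow-up.** A decline over several weeks confined to estradiol will trigger a comparison of calcium and strontium gelling, whether or not mineral is visible, because strontium prevents this decline in affected coated omental capsules. Both arms will use 1.5% (w/v) alginate and matched cells, coating and site. Strontium chloride concentration and gelling time will be established beforehand. If progesterone also shifts, or both arms decline, we will investigate cell loss, oxygenation and luteinization.

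**Decision.** For use up to 90 days, we will retain calcium if estradiol merely fluctuates, and adopt strontium if it prevents an observed decline.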